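A fluorescent reporter called fgf13a:EGFP is meant to show where a zebrafish heart keeps its pacemaker cells. It also faintly labels the heart's outer covering. In one double mutant, those covering cells gather on and in the atrial wall, so a heart missing its normal pacemaker appears to have an enlarged one.

The dye QUMA-1 has a similar weakness. In human cells it picks out four-stranded RNA, but in fixed malaria parasites much of its glow comes from DNA, inflating the RNA estimate. Each tool earned its reputation in one setting and marks something extra in another.

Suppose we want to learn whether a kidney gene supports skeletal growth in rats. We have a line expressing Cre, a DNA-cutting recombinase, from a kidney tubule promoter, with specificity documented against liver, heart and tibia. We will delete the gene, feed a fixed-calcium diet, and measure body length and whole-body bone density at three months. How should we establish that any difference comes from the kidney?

The promoter corresponds to the reporter or dye, and three negative tissues are its reputation. Yet both measurements include the backbone, which develops from different embryonic tissue than the tibia. Deletion there could be mistaken for a kidney effect. And unlike stray fluorescence, it would alter the animal permanently, even if Cre acted only briefly in the embryo.

For this rat line, that is only a suspicion. In mice, however, the kidney driver γGT-Cre can recombine in spine while long bone tests negative, and probably causes vertebral defects when the deleted gene matters there. So test kidney cortex, lumbosacral spine and tibia separately for deletion in several rats. Score tails from birth and X-ray spines, including those of normal-looking animals. Report limb measurements on their own, and if the spine is positive, treat body length and whole-body density as potentially confounded.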